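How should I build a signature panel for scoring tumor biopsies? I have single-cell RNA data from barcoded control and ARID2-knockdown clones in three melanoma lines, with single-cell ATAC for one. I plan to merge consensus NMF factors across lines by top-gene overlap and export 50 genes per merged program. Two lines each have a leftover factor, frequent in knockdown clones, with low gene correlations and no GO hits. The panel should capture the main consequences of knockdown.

Settle what the leftovers are before exporting anything. NMF can combine cells that derepress different genes into a single factor. That behavior can recur with different genes in each line, so merging by overlap could delete your commonest response.

1. Fit controls and knockdowns jointly within each line, scaling each cell's usages to total one. Check that the candidate increases with knockdown and that baseline identity has its own factor.

2. Select each factor's top 20 genes and top 5% of cells with nonzero usage. Draw up to 100 cells 200 times, recording median pairwise Pearson correlations between cells and between genes. Benchmark against something coherent, such as interferon.

3. Recalculate gene correlations in equally sampled usage bins, looking for incoherence even in the highest.

4. In clones with at least 20 cells, measure median distance to the centroid in 30 principal components. Take the Spearman correlation of this dispersion with median usage.

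5. Build the crucial reference by permuting genes independently across cells, using 1,500 variable genes plus the candidate's top 50. Refit 30 shuffles at unchanged rank. Test for lower cell similarity and higher correlation with observed dispersion than the null factors give, using P = (1 + null values at least as extreme)/(1 + null factors).

6. Confirm the associations at matched depth and within knockdowns, because shuffling cannot exclude depth artifacts.

7. Correlate all factors' clone-level usages with median ATAC entropy across cells at well-detected regulatory peaks. The candidate should stand out positively.

When these agree, report a signature-poor axis of transcriptional variability, and judge replication by those properties. A fixed 50-gene score would misrepresent it as a shared state, so report it separately from your panel of coherent programs. A factor that follows quality is technical, and anything else remains unresolved. Existing evidence concerns ARID1A in pancreatic lines, so your own tests must carry the melanoma claim.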